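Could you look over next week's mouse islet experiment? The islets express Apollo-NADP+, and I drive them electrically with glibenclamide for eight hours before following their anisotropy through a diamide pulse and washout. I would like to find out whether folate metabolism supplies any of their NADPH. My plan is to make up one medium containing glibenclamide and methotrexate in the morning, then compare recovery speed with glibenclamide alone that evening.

Leave methotrexate out of the morning medium. Stress the islets for the full eight hours and add it, or vehicle, at hour seven. Long exposure can also inhibit NAD kinase, possibly preventing the extra NADP+ whose failed reduction you need to see. Compare final anisotropy minus pre-diamide baseline, without forcing fits back to baseline. Folate dependence should appear as a lower plateau, even if the half-time is unchanged. The mechanism is inferred and the timing needs confirming in mouse islets, so pilot it with your all-day mixture alongside.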